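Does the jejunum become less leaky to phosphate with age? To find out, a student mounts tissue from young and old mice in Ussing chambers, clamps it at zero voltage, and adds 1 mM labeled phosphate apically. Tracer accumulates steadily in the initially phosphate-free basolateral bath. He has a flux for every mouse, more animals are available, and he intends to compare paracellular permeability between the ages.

Question 1. Can he obtain that permeability by dividing each flux by 1 mM?

No, that gives apparent total permeability. With a Km of roughly 50 µM, NaPi-IIb is running near its maximum, and although the jejunum has little of it, diffusion may contribute even less. An age difference could come from either route. Active transport also persists under a clamp and produces steady accumulation.

Question 2. Which additional measurement matters most, and how is it used?

He must send the same gradient backward. In paired pieces from each new mouse, he measures absorptive flux, Jab, and reverse flux, Jba, the latter with 1 mM labeled phosphate basolaterally and no phosphate apically. Purely passive fluxes would agree. If Jab is greater, the difference estimates active flux, and P ≈ Jba/C. Were Jab three times Jba, for example, his original calculation would triple P. Damaged edges or cellular secretion can still raise Jba, and only inhibition or knockout would tie the difference to NaPi-IIb.

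Question 3. How should he confirm the separation?

He should examine active transport near 0.1 mM and passive transport near 70 mM, using pH 6 Ringer to limit calcium phosphate precipitation. The crossover is not established, so he must estimate it at each age. From Jab = Vmax·C/(Km + C) + P·C, with Vmax ≈ Jab − Jba, it lies near Vmax/P. About nine times that concentration makes flux 90% passive, which he checks with a confidence interval on Jab/Jba.

Next he records dilution potentials, exposing each face in turn to low NaCl and then high phosphate. After liquid junction correction, the Goldman–Hodgkin–Katz equation supplies permeability ratios, and resistance supplies their absolute scale. Greater flux in ileum than jejunum at 0.1 mM is his positive control for carriers.

The 70 mM result will not reveal the passive share in living mice, because it exceeds their usual 6–35 mM and can introduce osmotic and electrical gradients.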